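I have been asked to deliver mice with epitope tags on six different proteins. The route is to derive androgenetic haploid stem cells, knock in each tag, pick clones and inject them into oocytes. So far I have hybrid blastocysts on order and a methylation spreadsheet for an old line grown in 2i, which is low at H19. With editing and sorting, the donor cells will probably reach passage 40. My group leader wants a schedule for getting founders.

My schedule depends on donors still having methylated H19 and IG-DMRs at injection. I will replace the old line, since a better medium would restore its bulk methylation without restoring imprints or developmental potential.

Simply trading the MEK inhibitor for a Src inhibitor is tempting, but in serum the imprints would fade during my months of editing. I cannot skip serum either, or the outgrowths will not passage. So I will limit it to the beginning.

My constants from plating will be fibroblast feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and antibiotics. Zona-free blastocysts will go into DMEM with 15% FBS, nucleosides, glutamine, nonessential amino acids and β-mercaptoethanol. After one or two passages, I will change permanently to serum-free N2B27 (equal parts DMEM/F12 and Neurobasal, N2, B27 and 2 mM GlutaMAX), with regular haploid sorts.

I must also budget time to bisulfite-sequence every edited clone. Siblings can differ severalfold in birth rate, so I will inject only those highly methylated at both regions. Passage 40 alone will not disqualify them.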